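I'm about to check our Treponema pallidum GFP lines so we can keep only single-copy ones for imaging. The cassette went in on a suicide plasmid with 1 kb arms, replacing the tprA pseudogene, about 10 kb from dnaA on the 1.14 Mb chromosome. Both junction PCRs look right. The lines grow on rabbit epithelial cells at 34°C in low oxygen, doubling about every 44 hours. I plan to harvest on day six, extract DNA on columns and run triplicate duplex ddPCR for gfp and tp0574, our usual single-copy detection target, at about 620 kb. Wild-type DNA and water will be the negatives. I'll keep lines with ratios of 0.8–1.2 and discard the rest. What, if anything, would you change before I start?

Look first at where your two targets sit. The cassette is about 10 kb from dnaA, and so presumably beside the replication origin. On a circular 1.14 Mb chromosome, tp0574 at 620 kb is almost opposite, near the expected terminus. A replicating cell copies gfp early and tp0574 late, so a correct single insertion can give a ratio above one.

Does slow growth make that negligible? In a steadily growing population, the ratio is two raised to the power of replication time divided by doubling time. If copying the chromosome takes three hours out of 44, you get about 1.05. If it takes twelve, you already exceed 1.2, and if it takes a whole day, you approach 1.5. The doubling time alone does not tell us which applies, because a slow organism may also have slow forks. Nor can we assume that replication has stopped by day six.

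That uncertainty matters because you will discard lines on a narrow cutoff. Triplicates would only measure the bias more precisely, and your negatives cannot reveal it because neither contains gfp. A target that works well for detecting the organism is not automatically a good copy number reference.

The other worries are smaller. Rabbit DNA adds bulk but should not amplify with specific primers, and your wild-type preparation covers that. Leftover suicide plasmid cannot replicate and should dwindle with passage. Correct junctions support the intended placement, although they do not exclude extra copies, which is why the ddPCR is worth doing.

Finally, column DNA can remain long enough to carry tandem copies into one droplet, where they would count as one. That could let through exactly the lines you want to reject.

I would replace tp0574 with a single-copy reference in dnaA, outside the homology arms, and keep your harvest, controls and 0.8 to 1.2 window. As one precaution, digest the DNA with an enzyme that separates potential cassette copies without cutting either amplicon. I cannot say how large the bias against tp0574 would actually be, but I am confident that a neighboring reference removes nearly all of it for the price of one assay.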